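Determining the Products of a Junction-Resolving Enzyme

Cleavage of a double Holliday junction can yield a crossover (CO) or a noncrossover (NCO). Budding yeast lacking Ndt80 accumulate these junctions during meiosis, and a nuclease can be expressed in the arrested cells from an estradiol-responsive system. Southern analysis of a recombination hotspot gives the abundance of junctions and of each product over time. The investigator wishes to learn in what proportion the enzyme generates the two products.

Background product formation must end before induction. Double-strand breaks continue during arrest, supplying intermediates that normally mature into NCOs. Because the nuclease probably cleaves these as well, subtracting an uninduced culture undercounts its NCOs and can make unbiased resolution appear CO-specific. Removing Sgs1 throughout meiosis is no remedy, since normal CO-designated junctions need it to form efficiently.

1. Sporulate a REC104-FRB anchor-away derivative until 80–85% of cells show full Zip1 synapsis, typically seven hours.
2. Split the culture, adding 1 µg/mL rapamycin to stop breakage in one half and vehicle to the other.
3. After about an hour, sample and split each again, adding 4 µM β-estradiol or vehicle. Sample through twelve hours.
4. Quantify HIS4::LEU2 products as percentages of lane signal after XhoI and NgoMIV digestion.
5. Verify that junctions and products plateau with rapamycin alone, while NCOs rise without it. Otherwise, check depletion and postpone induction.
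6. For the doubly treated culture, calculate (final CO − CO at induction)/(final NCO − NCO at induction).

Values near one indicate unbiased cleavage. Duplicates at one hotspot reveal strong bias but cannot establish small differences.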